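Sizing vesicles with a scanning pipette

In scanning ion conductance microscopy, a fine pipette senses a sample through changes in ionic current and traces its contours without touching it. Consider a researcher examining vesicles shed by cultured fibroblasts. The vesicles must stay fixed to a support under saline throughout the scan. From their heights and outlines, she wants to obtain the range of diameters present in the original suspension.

Even with a contact-free probe, the support can distort vesicles. Begin with mica treated with 0.01% poly-L-lysine and then 0.2% glutaraldehyde. Add vesicles in amine-free buffer, allowing 30 minutes and a PBS rinse at each stage. The seemingly milder EDC/NHS coupling to carboxyl/methyl monolayers on gold tends to give fewer, flatter particles and can halve their volume-equivalent diameter. Volume calculations cannot undo the suspected rupture or selective binding. This guidance comes from limited AFM evidence, so confirm sizes by electron microscopy and change supports if large vesicles are missing.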